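Dear student,

Antibodies undercount whatever is hidden from them. In the hippocampus, routine paraformaldehyde fixation leaves many neurons unstained for the nitric oxide synthase they contain, probably by masking it. Accurate genetic targeting of those cells then looks sloppy, until lighter fixation reveals the enzyme.

Likewise, one antibody against the lipid carrier ApoE responds weakly to its sugar-bearing forms, possibly because sialic acid obstructs the site. Trimming off the sugar strengthens the band without adding protein. Both signals depend on the target's condition.

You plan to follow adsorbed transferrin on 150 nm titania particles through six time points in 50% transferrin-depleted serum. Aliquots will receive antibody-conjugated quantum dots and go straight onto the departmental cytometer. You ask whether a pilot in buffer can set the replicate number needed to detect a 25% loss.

The pilot and the experiment present the target differently, and sites that become covered vanish from the count. Serum may do what fixative and sugar do, leaving you underpowered and seeing losses that aren't there.

With polystyrene and silica, 50% serum cuts labelling to 5–20% of the buffer value despite depletion and retained epitopes, probably through reversible screening by proteins. Titania needs checking, so pilot both media. Raise the particle concentration until many together give scatter above the blank, then keep it fixed. Confirm that a twentieth of the buffer signal clears background. Read prelabelled, washed particles in serum to test for optical interference, and label serum-exposed, washed particles in buffer to test retention. If washing restores the signal, wash at every time point, and calculate replicates from that arm's variation.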